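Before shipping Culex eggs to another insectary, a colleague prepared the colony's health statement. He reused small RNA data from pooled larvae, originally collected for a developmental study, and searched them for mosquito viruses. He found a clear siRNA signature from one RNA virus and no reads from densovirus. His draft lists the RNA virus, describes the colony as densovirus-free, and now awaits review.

Change the densovirus entry to "undetermined; no densoviral small RNAs detected" and test the colony itself before shipping. Finding the RNA virus was useful, but it shows only that the larvae process that particular virus. Cultured mosquito cells can harbor densovirus without producing detectable small RNAs from it, even when other infected stocks of the line produce many. That evidence is limited and gives no miss rate for larvae, so a direct check is needed.

Collect larvae from several trays and extract DNA and total RNA. Run PCR on the DNA and RT-PCR on random-primed cDNA, each with two densoviral amplicons, a host gene, and positive and no-template controls. Compare untreated, DNase-treated and RNase-treated RNA aliquots. DNase-resistant signal that depends on reverse transcriptase indicates transcripts, while RNase-resistant signal indicates DNA. Both amplicons should agree, and further regions should be tested if an integrated fragment is suspected.

Declare a confirmed positive regardless of the sequencing. If the controlled tests are negative, state that densovirus was not detected in the sampled larvae.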